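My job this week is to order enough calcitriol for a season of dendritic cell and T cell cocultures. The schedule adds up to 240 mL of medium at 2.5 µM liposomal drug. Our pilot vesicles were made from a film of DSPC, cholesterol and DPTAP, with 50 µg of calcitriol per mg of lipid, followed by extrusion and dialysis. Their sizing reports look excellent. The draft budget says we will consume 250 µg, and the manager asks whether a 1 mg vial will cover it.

The 250 µg is what must reach the cultures, so the purchase depends on how much survives preparation. For cholesterol-containing DSPC vesicles, that is only about 2%. We would need roughly 12.5 mg. With unsaturated DOPC in place of DSPC, retention is about 60%, and the requirement drops to roughly 420 µg. Going anionic would save nothing, and the sizing reports cannot reassure me, since size and zeta potential barely distinguish good loading from bad.

Could we simply buy more and make more batches? Stock concentration in µM equals 2.4 × µg of input × retained fraction / mL recovered. A 125 µg batch ending in 1 mL would be about 6 µM with DSPC, so it would make up over 40% of each culture and contribute up to about 1 mg of lipid per mL. With DOPC it would be about 180 µM and occupy 1.4%. We have no need for a rigid membrane, so I will recommend DOPC and one vial, subject to a first batch confirming the yield and the cells' tolerance.

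That confirmation matters because the evidence for these percentages is thin, and they may not carry over to our cholesterol level or dialysis conditions. I will have drug and lipid measured by reversed-phase chromatography in aliquots taken before extrusion and after dialysis. Multiplying each concentration by the total volume at that stage gives amounts, and 100 × final amount / initial amount gives percent recovery. Drug recovery far below lipid recovery would mean poor loading, while matching losses would mean we are losing vesicles. The final requirement is 250 µg divided by our measured drug fraction.

I will also budget for assaying every batch to set its dose, reassaying stored material, making lipid-matched empty controls and running a free calcitriol comparison.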